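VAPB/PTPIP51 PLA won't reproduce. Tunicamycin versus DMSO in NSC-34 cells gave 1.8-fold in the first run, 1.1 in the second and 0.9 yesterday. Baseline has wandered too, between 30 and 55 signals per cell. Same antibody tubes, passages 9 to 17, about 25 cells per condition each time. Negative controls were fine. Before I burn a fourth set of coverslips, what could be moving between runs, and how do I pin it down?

My best bet is that cell state is shifting between runs, and 25 cells is too few to see past it. ER-mitochondria contacts respond to density, feeding and stress, and your baseline varies as much as your best effect. The 1.8-fold result may be the outlier, so a small or absent effect remains possible.

These are the things I'd check, in order:

- NSC-34 cultures are mixed and drift with passage. Thaw an early vial, stay within three or four passages, and fix the seeding density, serum lot and time since feeding.
- Cells in a few fields aren't independent, and larger cells have more dots. Image at least 100 cells over ten fields on duplicate coverslips, choose fields on DAPI, take full stacks and normalise to area, since tunicamycin can shrink cells.
- The stress may differ. Use single-use tunicamycin aliquots and identical timing, and confirm BiP or CHOP induction in a sister well. Early and late ER stress can affect contacts differently.
- Staining efficiency may be wandering, which clean negatives won't reveal. Standardise fixation, use master mixes, keep the enzymes cold and time amplification exactly. Aliquot the antibodies if those tubes are being refrozen.

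Before using new coverslips, image more cells on the old ones, if they've been kept cold and dark, and reanalyse them blind. If the three ratios converge, it was sampling or analysis. If they don't, and you have spare fixed coverslips from those runs, stain them together. Differences that persist point to the cultures or fixation, while differences that vanish point to the PLA day.

Then treat three independent platings, fix them identically, hold them briefly in PBS at 4°C and stain them in one batch, with an extra coverslip from each to carry forward as a reference. Analyse the paired means per plating. If CHOP rises reliably and the ratio stays near one, accept that there's little change at that time point and try a time course.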